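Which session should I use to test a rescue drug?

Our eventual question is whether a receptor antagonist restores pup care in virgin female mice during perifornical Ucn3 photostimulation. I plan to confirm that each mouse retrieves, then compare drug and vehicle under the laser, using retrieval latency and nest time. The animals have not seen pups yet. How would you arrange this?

A virgin's first unstimulated pup encounter can establish care that this stimulation no longer suppresses. Your retrieval check could therefore leave nothing to rescue.

Skip it and keep the mice pup-naive. Run laser ON, OFF, ON at fixed intervals, alongside identically illuminated fluorophore controls. Expect the deficit mainly in the second ON session, so judge rescue there, after confirming that vehicle-treated opsin mice decline while controls improve. Evidence on order is limited, so verify that this schedule produces suppression in your hands before committing the drug cohort.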